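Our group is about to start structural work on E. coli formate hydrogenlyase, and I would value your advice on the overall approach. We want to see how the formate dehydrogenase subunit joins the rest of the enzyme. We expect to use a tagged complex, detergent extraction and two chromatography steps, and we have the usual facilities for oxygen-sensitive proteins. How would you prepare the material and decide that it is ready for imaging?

The natural first move is to do everything anaerobically under 3–4% hydrogen and trust a strong hydrogenase assay. You would get the strong assay, but essentially none of the formate dehydrogenase, FdhF. The likeliest reason is that the complex holds it less tightly once reduced.

I would purify in air, which keeps enough FdhF to show its contacts with HycB and HycF. Put the His tag on HycE and work in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT. Extract membranes with 0.5% lauryl maltose neopentyl glycol, lowering it to 0.005% for nickel chromatography and gel filtration, and keep the earlier main peak. Recheck retention if you alter the buffer.

Be prepared for incomplete occupancy, some loss of membrane subunits, an impaired [NiFe] site and a roughly 20-fold drop in hydrogen uptake. Any later work on activity or the active site will need its own anaerobic batch.

Start imaging once an 80 kDa band co-elutes with the Hyc proteins and mass spectrometry identifies it as FdhF, and publish the interface as that of the air-exposed enzyme.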